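In skin patches pairing Liveo MG 7-9850 silicone adhesive with a DURO-TAK 87-2852 acrylic matrix containing the drug pirfenidone, separately prepared, laminated silicone stays behind when the patch is peeled off. Laminating, or pressing finished layers together, therefore gives too weak a bond. Instead, coat liquid silicone onto the matrix and heat-cure it there, which prevents detachment if the layer is thick enough. Liquid silicone may anchor by wetting the acrylic, although heating the layers together could also explain the bond.

A workable recipe follows.

1. Cast a uniform matrix on polyurethane backing supported by paper. Dry it at 80 °C for 1 hour in a solvent-safe oven. Aim for under 1% residual solvent, the working limit for good curing at pilot scale.
2. Mix the silicone parts 1:1, degas, and knife-coat the cooled matrix within 30 minutes.
3. Apply more than 10 mg/cm², trying 15–20 first. Layers of 10 mg/cm² or less still detach in this process. Going from 10 to 20 barely changes pirfenidone release. Calibrate by weighing coated and uncoated discs of known area.
4. Cure at 80 °C for 20 minutes.
5. Roll on a low-density polyethylene release liner, then cut.

Another route is workable at 10 mg/cm², but isn't known to bond better. Dry the matrix on a temporary liner at 30 °C for 10 minutes, then 60 °C for 30 minutes. Laminate it to the backing and wait at least 24 hours. Remove the liner, coat, and cure at 100 °C for 10 minutes.

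Before committing a batch, make laminated and direct-coated strips at about 10 and 20 mg/cm² from one matrix sheet. Press them onto a glove, peel, and look for residue.

If laminates fail, coat directly. If thin direct coats also fail, use the thicker layer. If laminates stay intact, confirm on excised skin and keep laminating. If even thick direct coats smear, cure the same mix equally thickly on inert film. Poor cure there points to mixing or heating, so correct those. Good cure points to the matrix, so try drying it longer.

Direct coating also runs at pilot roll-to-roll scale. Whether these results extend to other silicones, acrylics or drugs isn't established, so run the strip check for those. Pirfenidone stays active after drying and curing, but assay other drugs after heating.

Lamination remains right for joining dried acrylic to polyurethane backing and for adding the release liner. For this silicone on this matrix, coat directly above 10 mg/cm² and proceed once strips peel cleanly.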